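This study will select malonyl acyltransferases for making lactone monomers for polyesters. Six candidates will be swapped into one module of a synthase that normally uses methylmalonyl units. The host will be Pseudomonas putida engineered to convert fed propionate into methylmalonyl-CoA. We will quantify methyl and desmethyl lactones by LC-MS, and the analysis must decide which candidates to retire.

The feed boosts methylmalonyl-CoA, while the candidates depend on native malonyl-CoA. In propionate-fed E. coli, that supply can be low enough to make a usable domain yield mostly methyl product, so we will check whether this host behaves similarly.

We will express the malonate importer MatC and ligase MatB, then compare propionate-fed triplicates with and without malonate, initially at 20 mM. If desmethyl titre and its ratio to methyl product rise, we will rank supplemented cultures. If nothing changes, we will measure malonyl-CoA, adjusting expression or dose if it has not risen. We will retire only candidates that remain poor with a raised pool.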